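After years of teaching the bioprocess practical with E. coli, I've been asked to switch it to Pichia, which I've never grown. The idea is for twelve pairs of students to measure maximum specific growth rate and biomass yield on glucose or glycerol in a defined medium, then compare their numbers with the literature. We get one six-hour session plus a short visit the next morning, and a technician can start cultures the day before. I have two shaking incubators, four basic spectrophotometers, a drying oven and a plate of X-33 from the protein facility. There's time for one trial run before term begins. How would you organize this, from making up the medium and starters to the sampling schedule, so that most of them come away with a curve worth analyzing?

Have students sample cultures that are already growing, since Pichia doubles in roughly two to three hours.

Use filter-sterilized YNB with ammonium sulfate (13.4 g/L), biotin (0.4 mg/L), L-histidine (100 mg/L), 100 mM potassium phosphate at pH 6 and 10 g/L glucose. Although sold as wild type, X-33 makes histidine poorly, so without it students risk underestimating the maximum rate. Have the technician grow starters in this medium overnight at several dilutions, then use one at OD 2 to 4 to inoculate to OD 0.2 an hour before class. Give each pair 50 mL in a 500 mL baffled flask at 30 °C and 250 rpm.

Read OD every 30 minutes, staggering pairs and diluting above 0.5. Next morning, confirm glucose exhaustion with a test strip, then wash 20 mL of cells and dry them in preweighed tubes for the technician to weigh.

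Use the trial to fix starter dilutions and check that glucose runs out overnight and that doubling the histidine doesn't speed growth. Have students note strain and supplements when comparing with the literature.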